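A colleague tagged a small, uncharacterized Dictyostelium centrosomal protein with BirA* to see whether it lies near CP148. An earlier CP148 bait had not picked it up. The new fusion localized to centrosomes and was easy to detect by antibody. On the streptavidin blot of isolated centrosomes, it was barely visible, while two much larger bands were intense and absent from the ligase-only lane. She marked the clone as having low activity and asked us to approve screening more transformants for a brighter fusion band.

Keep this clone. The decision to replace it assumes that whatever is closest to the ligase must be labeled most. That often holds, but the fuller guide is:

signal ≈ local amount × proximity factor × ability to accept biotin.

When the last factor is small, even the bait stays dim. Correct localization and two intense, specific bands indicate a working construct, and further transformants would probably give the same pattern.

The useful next step is to identify those bands. Run the preparation across a broad lane, divide the membrane, and probe adjacent strips with streptavidin, anti-CP148 and an antibody against the small protein. Realign them, and inspect the position of the bait's endogenous form as well.

If CP148 is strongly labeled while both forms of the bait are faint, the small protein is probably a poor biotin acceptor. That would also explain why tagged CP148 missed it. By moving the ligase onto the missing partner, she has already done the right experiment. Such a result would support proximity, though it would not prove direct binding.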